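A trace of thimerosal, a vaccine preservative, follows the sample onto the plate of a competitive antibody assay. There it lowers the signal, possibly by damaging the assay's proteins. Since less signal means more antigen, a preservative-free standard can flatter the vaccine.

Chemists extracting alcohol markers from newborn stool have their own trouble. Ammonia in methanol releases pure standards nicely from a cleanup cartridge, but with stool it releases interfering material too. In both cases, the sample has company that the standard lacks.

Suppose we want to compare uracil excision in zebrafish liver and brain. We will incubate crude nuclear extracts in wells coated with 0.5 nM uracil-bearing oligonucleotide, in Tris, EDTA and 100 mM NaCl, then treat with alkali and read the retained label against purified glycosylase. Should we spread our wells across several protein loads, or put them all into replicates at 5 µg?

Here too, only the unknowns arrive as a mixture, and raising the load raises whatever interferes. Our thimerosal is the nucleus's stock of DNA-binding proteins, and our deceptively good standard is the purified enzyme. With cultured-cell extract, excision is weak and falls above roughly 0.5 µg per well, probably because such proteins cover the scarce substrate. We should suspect that in fish. Unlike vaccine potency, activity would read low, and the tissue richer in binding proteins could seem poorer at repair.

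So choose several loads, but don't count on dilution alone, since small loads may show almost nothing. Where the chemists separate out their interference, we can divert ours. Include 1 µg/ml herring sperm DNA in every sample and standard. As these tissues are untested, titrate it at 5 µg of extract, taking the lowest concentration that gives maximal cleavage without shifting the standards. Then compare liver with brain where activity is proportional to protein.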